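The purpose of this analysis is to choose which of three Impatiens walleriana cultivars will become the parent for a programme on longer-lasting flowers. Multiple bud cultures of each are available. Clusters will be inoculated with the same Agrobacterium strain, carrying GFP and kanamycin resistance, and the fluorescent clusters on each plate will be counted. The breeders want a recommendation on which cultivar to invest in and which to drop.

A ranking made after the usual two or three days of co-culture could reject perfectly usable cultivars. These clusters barely transform in that time, so we would be ranking chance differences among counts close to zero. Useful expression takes six or seven days.

We will therefore establish the duration before judging any cultivar. Each will receive three, five, six, seven and nine days, with four plates of ten clusters per duration, and the experiment will be repeated. Every 100 mm dish will hold filter paper with about 40 µL of inoculation medium and no agar, which can hold back overgrowth for up to ten days.

The response will be 100 times the number of fluorescent clusters divided by the number inoculated, scored at one fixed time after inoculation. Browning and overgrowth will be recorded alongside it. Cultivars will then be compared at their own shortest duration giving near-maximal expression and healthy regeneration. We expect about six days, although the evidence is narrow and no benefit beyond seven is established.

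The recommendation will remain provisional until rooted plants show uniform fluorescence and confirmed integration.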